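Baculovirus, a laboratory delivery vehicle, can be used to carry protein into cultured cells. Filtering the concentrated stock can sharply reduce protein delivery while barely affecting gene delivery, probably because the loose envelope shears and spills its cargo. The stock still passes a test based on genes.

Fluorescent wall-binding proteins are used to map which bacteria they recognise. Adding the chelator EDTA to improve access can turn some labelled species dark, possibly by stripping surface layers or removing metal ions needed for binding. In both cases, a helpful step erases a delicate signal while a tougher one offers false reassurance.

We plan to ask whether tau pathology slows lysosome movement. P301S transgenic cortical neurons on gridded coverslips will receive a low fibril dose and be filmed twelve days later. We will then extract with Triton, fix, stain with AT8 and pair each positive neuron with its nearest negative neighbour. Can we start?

A clean-up step stands between the living cell and its classification, and anything easily dislodged may be scored as naturally missing. Triton corresponds to the filter or EDTA, although the chemistry differs. Bright inclusions reassure us as gene delivery does, while neurons emptied of soluble phospho-tau resemble the dark bacteria. If their lysosomes are also slow, pairing will understate the defect.

Extraction can mask extensive seed-induced AT8 staining. Not every laboratory sees the same pattern, so begin with a pilot.

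1. Fix seeded and unseeded P301S coverslips in 4% paraformaldehyde, permeabilise only afterwards, and stain.
2. If seeding raises AT8, process filmed coverslips this way. Score diffuse or punctate signal above the unseeded baseline as early pathology, separately from inclusions.
3. If AT8 is high throughout, classify with MC1, pFTAA or extraction, and omit that category.
4. Before accepting inclusion-negative neighbours as controls, compare their lysosome movement with that in unseeded P301S cultures.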